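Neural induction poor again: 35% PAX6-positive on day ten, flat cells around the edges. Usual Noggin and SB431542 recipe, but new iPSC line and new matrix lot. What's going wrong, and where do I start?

My best bet is that the new line needs a different starting density or stronger BMP inhibition. Flat edges suggest non-neural ectoderm or neural crest, both favored by sparse cells.

Start with one plate comparing your usual density with near confluence (about 200,000 to 250,000 cells/cm², with overnight ROCK inhibitor), each with fresh Noggin or 100 nM LDN193189. Keep SB431542 at 10 µM and feed daily.

Include the old line on the new matrix, and on the old lot if available. Failure only on the new lot implicates the matrix, while failure on both suggests reagents.

If only the new line fails throughout, check OCT4 and spontaneous differentiation, then try an earlier passage or another clone. Costaining for SOX10 and TFAP2A will help identify the flat cells.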